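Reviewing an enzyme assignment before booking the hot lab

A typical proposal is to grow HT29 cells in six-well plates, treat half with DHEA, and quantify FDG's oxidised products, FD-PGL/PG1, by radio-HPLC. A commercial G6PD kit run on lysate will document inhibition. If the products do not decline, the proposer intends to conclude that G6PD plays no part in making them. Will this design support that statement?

It will not. DHEA can block most of the kit's glucose-6-phosphate reaction while increasing FDG uptake and the FD-PGL/PG1 share in whole HT29 cells. Swapping in G6PDi-1 is no solution, as it can increase both too.

1. Add separate G6PD, H6PD and non-targeting siRNA pools at 12.5 nM, without inhibitor. These distinguish the enzymes, whereas a drug may affect both.
2. Confirm knockdown by immunoblot and label at 72 h, so that a negative result is interpretable. Expect about a third of the share to remain after G6PD depletion, and nearly all after H6PD depletion.
3. Determine DHEA's direction locally, because outcomes vary among laboratories. Add 100 µM drug or vehicle with FDG for 1 h, beginning with 1 g/L glucose, and measure uptake per cell and product share.
4. Reject the peak as an inhibition readout if it grows, though G6PD may still be inhibited. If it holds steady, check drug activity and background, since either could hide a response.
5. Approve the booking once the enzyme assignment rests on the knockdowns.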